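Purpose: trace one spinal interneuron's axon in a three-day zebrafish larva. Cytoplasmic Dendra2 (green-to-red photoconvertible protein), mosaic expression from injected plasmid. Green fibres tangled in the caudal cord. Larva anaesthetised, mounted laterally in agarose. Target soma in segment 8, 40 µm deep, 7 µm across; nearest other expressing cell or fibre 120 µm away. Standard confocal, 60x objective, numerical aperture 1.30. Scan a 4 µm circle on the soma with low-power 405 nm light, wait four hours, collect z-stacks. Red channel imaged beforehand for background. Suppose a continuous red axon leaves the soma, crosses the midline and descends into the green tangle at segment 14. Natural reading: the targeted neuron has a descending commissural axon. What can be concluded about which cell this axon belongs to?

Red identifies a cell only if that cell alone was converted, so let's start with where the light went. A confocal pinhole restricts detection, but the 405 nm beam converts above and below the focus too. At this aperture the cone has a half-angle of roughly 60 to 70 degrees, giving a radius of about 70 to 110 µm at the surface, 40 µm above the soma. In densely labelled tissue that would worry me. Here, though, the nearest other expressing structure is 120 µm away, and by that distance the light is spread over an area thousands of times that of the scanned circle. Direct or scattered light should convert very little there.

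Could the protein move into another neuron? Dendra2 is about 26 kDa, far too large for gap junctions, and it doesn't cross synapses. Can it reach segment 14 in time? Six segments is roughly 500 to 600 µm, and a diffusion coefficient around 10 µm²/s gives about that spread in four hours. So the distance is plausible, although the signal may fade before the axon ends.

What about red from another source? The earlier image accounts for autofluorescence and protein that was already red. Intense blue light can also convert Dendra2, so imaging might redden the tangle a little. But that would affect illuminated fibres generally, and wouldn't explain one red fibre running continuously back to the target. Nor could we easily have jumped between fibres where it leaves the soma, since there are no labelled neighbours there. Farther down, the colour separates it from the green ones.

So the natural reading holds. The axon belongs to the targeted segment 8 neuron, which has a commissural axon descending at least as far as segment 14.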